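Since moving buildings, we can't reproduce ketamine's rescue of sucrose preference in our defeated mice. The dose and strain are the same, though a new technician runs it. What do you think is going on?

I'd suspect the change of technician first, provided your defeated vehicle mice still show a clear deficit. Check that in the existing data, comparing unstressed, defeated vehicle and defeated ketamine groups before and after the move.

- If the deficit is intact but the rescue has gone, look at who injects. Ketamine's antidepressant-like effects in mice can appear with male experimenters but not female ones, probably through scent and CRF signaling. That fits best if you went from a man to a woman, but restraint and injection technique also matter. Watch a dosing session, habituate the mice, and keep one person dosing throughout.
- If the deficit has shrunk, the defeat is probably weaker, leaving little to rescue. New aggressors or a technician who separates fights earlier can do this. Rescreen the CD-1s, standardize the bouts, and confirm susceptibility before randomizing.
- If unstressed controls have dropped or become noisy, suspect the building. Check noise, vibration, light at night, temperature and the water supply, run empty-cage drip controls, and allow at least two weeks of acclimation.
- If dosing checks out and nothing else has shifted, the stock may have suffered in the move or the preparation may have changed. Open a fresh vial and verify the dilution, salt versus base calculation, racemate versus enantiomer, and the interval to testing, usually 24 hours.

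The most informative experiment is to split one defeated cohort between the new technician and the previous one (or an experienced colleague of the same sex), each giving coded saline or fresh ketamine. Aim for 10 to 12 mice per group, balanced on post-defeat preference, with unstressed controls alongside and one person handling all the bottles.

Rescue in only one person's hands points to the experimenter, while rescue in both suggests the old stock or preparation. If neither succeeds, try 3, 10 and 20 mg/kg with social interaction as a second readout, since the effective dose may have shifted.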